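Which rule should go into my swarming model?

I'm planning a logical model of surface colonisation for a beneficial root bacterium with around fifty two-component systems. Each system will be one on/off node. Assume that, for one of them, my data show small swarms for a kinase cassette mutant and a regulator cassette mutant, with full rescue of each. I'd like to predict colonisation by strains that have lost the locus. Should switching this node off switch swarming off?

A strain missing one member of a pair is not necessarily equivalent to a strain missing the system, because it may still make the other member. Rescue doesn't resolve this, as it restores the function and the partnership together. Your "off" state means both proteins are absent, and you haven't shown that for either mutant.

The difference can flip a rule. For one pair in Burkholderia, which also has many such systems, a cassette in either gene impairs swarming but disrupting both does not. If your pair shares that behaviour, your predictions for strains lacking the locus would be backwards.

Ask for two independent double mutants, measured alongside the parent and both singles before the plates saturate. Choose the reduction that your model would count as a defect, and score the double as normal only if its confidence interval excludes it.

Until then, encode only the two observed disruption effects. Afterwards, make swarming depend on the node if the double fails and both genes rescue it. If the double matches the parent, omit that dependency for these conditions.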